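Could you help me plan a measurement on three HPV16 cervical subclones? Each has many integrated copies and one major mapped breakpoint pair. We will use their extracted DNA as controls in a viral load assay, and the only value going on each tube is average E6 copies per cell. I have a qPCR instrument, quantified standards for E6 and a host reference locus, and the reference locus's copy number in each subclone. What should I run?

Calibrated qPCR will do the job. Multicopy lines cause trouble when someone assigns the total to one mapped virus-host array, because a virus-only tandem array can coexist unnoticed. That claim requires fiber-FISH and a single-cutter Southern blot. Your tubes will state only average E6 copies per cell, and qPCR counts those in any arrangement.

1. Extract enough DNA from each subclone to make the whole control batch. Mix it well and record the passage, so that you measure the same material you will distribute.

2. Prepare tenfold dilution series of the E6 and reference standards, with at least five points covering the expected sample range. Use the same buffer as for the samples, with carrier that contains neither target.

3. Run standards and samples in triplicate for both assays, using equal sample input. Include no-template wells and HPV-negative human DNA.

4. Check that both curves are linear, with efficiencies of roughly 90 to 110 percent. The no-template wells should be negative, and the HPV-negative DNA should amplify only the reference.

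5. Convert each sample's quantification cycle into copies using the appropriate curve. Dilute and repeat any sample that lies above the calibrated range.

6. Calculate average E6 copies per cell as (E6 copies ÷ reference copies) × reference copies per cell. Use your known value for each subclone, since cervical lines are often aneuploid.

7. Repeat at a second DNA dilution and on another day. The ratio should hold across dilutions. If it shifts, check for inhibition, clean up the DNA and rerun it.

8. Average the independent runs and record their spread.

Then aliquot each batch and label the tubes with the subclone, passage and mean E6 copies per cell.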